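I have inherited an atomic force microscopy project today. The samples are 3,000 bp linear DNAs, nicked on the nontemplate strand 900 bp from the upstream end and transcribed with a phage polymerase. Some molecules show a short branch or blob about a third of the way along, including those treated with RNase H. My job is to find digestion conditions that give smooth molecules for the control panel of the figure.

Before I add more enzyme, I should ask whether complete digestion would give smooth molecules at all. A strand displaced from a nick has a free end and can bunch into hairpins. It could stay that way without RNA, leaving a branch beside single-stranded template. Shape alone cannot tell me whether RNase H worked.

I will test that with S9.6 instead. If the supershift disappears while branches persist, I have evidence for a DNA structure. Unnicked molecules should lose their features. Bisulfite would not settle this, since footprints can disappear without reannealing.

Then I will probe for the gap. I need an S1 dose that leaves nicked, untranscribed molecules almost untouched, and I will add it together with RNase H. I predict that a minority will break into a uniform 900 bp piece and a variable piece around 1,900–2,000 bp. Contour lengths and a native gel can check this. Leaving out either enzyme, transcription or the nick should largely prevent breakage.

Hairpins remain an inference, so I will run a folding prediction and word the legend cautiously.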